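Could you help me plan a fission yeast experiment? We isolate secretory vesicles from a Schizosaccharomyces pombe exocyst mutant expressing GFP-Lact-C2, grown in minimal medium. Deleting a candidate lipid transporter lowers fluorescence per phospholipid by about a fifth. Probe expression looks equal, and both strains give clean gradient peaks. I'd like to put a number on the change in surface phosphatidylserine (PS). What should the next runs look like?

Add vesicles that contain no PS, from cells grown in exactly the same medium as your other strains. Delete the PS synthase gene, pps1, in your exocyst background and keep the same probe. Supplement every culture equally with ethanolamine, and confirm that the new strain lacks PS and gives a clean vesicle peak.

Its fluorescence defines your zero. In budding yeast grown in synthetic medium, PS-independent signal can make up something like two-thirds of the control reading. Evidence for that size is limited, and it may not carry over to your organism or medium. Equal probe expression cannot cancel an additive background.

Purify all three strains together. Divide the transporter mutant's and the PS-free strain's fluorescence per phospholipid by the parent's, giving r and b. Relative exposure is (r − b) / (1 − b), assuming a shared background and linear response. If b were 0.7, your drop of a fifth would mean losing two-thirds.

Repeat independently, report the uncertainty, and compare the mutant with both controls. If those controls overlap, the assay cannot answer your question.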